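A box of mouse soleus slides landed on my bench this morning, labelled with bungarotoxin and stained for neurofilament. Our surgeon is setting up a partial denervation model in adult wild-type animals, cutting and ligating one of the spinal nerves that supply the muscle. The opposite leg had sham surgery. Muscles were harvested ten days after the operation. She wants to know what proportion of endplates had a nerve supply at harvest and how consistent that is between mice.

Counting neurofilament-positive endplates is the natural first move, and I only need to ask whether a destroyed terminal could still look positive. That is a real risk within hours of antibody and complement injury, when stained fragments may sit where the terminal used to be. In such tissue I would count only continuously branched terminals as preserved.

These muscles, though, were taken ten days after the cut. In wild-type mice, severed terminals degenerate and are cleared from endplates within a few days. Any neurofilament there now belongs to a surviving axon or a sprout, and either counts as a nerve supply. A separate fragmentation score would add nothing.

So I'll do the standard count. With the labels covered, I'll locate at least 100 endplates per muscle by bungarotoxin and mark each as occupied or vacant. Innervation is 100 × occupied / total, and the sham legs should come out close to 100%. She will get the paired values for every mouse, along with the mean and standard deviation for the operated side.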